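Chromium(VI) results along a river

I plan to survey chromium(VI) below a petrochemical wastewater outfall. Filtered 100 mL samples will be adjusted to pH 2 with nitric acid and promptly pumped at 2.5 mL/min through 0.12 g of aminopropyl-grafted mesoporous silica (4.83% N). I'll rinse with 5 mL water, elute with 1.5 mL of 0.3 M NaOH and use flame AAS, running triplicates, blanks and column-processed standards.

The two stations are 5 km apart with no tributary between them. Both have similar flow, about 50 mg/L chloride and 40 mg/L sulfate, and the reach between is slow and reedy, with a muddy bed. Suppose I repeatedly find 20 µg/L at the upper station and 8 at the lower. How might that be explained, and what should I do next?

Your eluates would contain about 1.3 and 0.53 mg/L chromium after the 67-fold concentration, both measurable by flame AAS. The question is whether the method could lose 60% more of the chromium at one station than at the other.

I'd first consider competing anions. Your column carries about 0.41 mmol of amine, against roughly 0.14 meq of chloride, 0.08 meq of sulfate and only 0.04 µmol of chromium per sample. The nitric acid adds 1 mmol or more of nitrate, so retention depends on selectivity for hydrogen chromate, but your processed standards face much the same nitrate load. Sulfate could lower recovery somewhat relative to clean standards. However, it and chloride are the same at both stations, so they can't plausibly create a 2.5-fold difference. The rinse and common NaOH eluent also make a station-specific flame interference unlikely.

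The other possibility is that organic matter from the reeds reduces chromium(VI) after acidification. Loading takes 40 minutes, and reduction by ordinary river organic matter at pH 2 generally takes hours or longer. A small loss is plausible, but 60% would need unusually reducing water.

The river offers a better explanation. Similar flow and major ions argue against dilution, while a slow, muddy, vegetated reach provides hours to days of contact with iron(II), sulfide, organic matter and microbes. These reduce chromium(VI) to chromium(III), which largely sorbs or precipitates.

I'd read this as real removal of about 60%, most likely by reduction and retention in the bed. Next, sample intermediate points, timed to follow the same water, and measure dissolved and unfiltered total chromium, sediment chromium, oxygen and redox conditions. Include a routine 10 µg/L chromium(VI) spike at each station before acidification to establish recovery. Chromium accumulating in the sediment, with chromium(VI) declining along the reach, would support this explanation.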